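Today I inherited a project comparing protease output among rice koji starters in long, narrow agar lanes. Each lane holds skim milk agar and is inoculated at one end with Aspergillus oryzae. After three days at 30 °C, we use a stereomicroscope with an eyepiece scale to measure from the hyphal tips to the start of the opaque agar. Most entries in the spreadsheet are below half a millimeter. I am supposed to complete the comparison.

I should add seven days at 4 °C after the three warm days, and only then measure. Hyphae can overtake cleared agar in a lane just as on a round plate, and magnification cannot recover that margin. Reading earlier risks having too little enzyme. Cold should park the growth front while secreted protease slowly digests onward.

I will start replicate lanes with about 1,000 conidia each, matching agar depth and using one nitrate-free recipe. On day 3, I will mark and photograph the fronts, then refrigerate the lanes under cover so they stay moist. On day 10, I will record the distances from the inoculum to the growth front and the clearing front. Their difference is the halo width, with no halving because these are not diameters.

The timing is unproven in lanes, so I will check for stationary fronts, clearing by a known producer, and opaque blanks before fixing one schedule. Since chilling may favor certain enzymes, important differences will need supernatant assays at our working pH and temperature.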